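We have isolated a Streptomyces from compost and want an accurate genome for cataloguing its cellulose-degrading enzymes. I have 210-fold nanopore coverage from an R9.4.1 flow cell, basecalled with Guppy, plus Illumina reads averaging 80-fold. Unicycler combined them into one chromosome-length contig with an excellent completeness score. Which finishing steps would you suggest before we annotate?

Run medaka once on that contig, choosing the model for your Guppy version and mode, and then run NextPolish four times with the Illumina data.

Going straight to NextPolish seems safer, but tends to leave a few dozen errors where the combined route leaves roughly half a dozen. The stubborn ones probably sit in duplicated sequence that only long reads can resolve. Medaka will also introduce errors by the thousand, mostly wrong homopolymer lengths, but short reads clear these readily. Assess only the end product.

Keep Racon out of the steps after medaka, and do not substitute Pilon or ntEdit for NextPolish, since they can leave you worse off than if you had skipped medaka.

Check Illumina depth along the chromosome before starting. GC-rich genomes can have coverage gaps, and medaka's mistakes may survive there and cancel the benefit. This advice rests on narrow evidence from another genus, so also make a NextPolish-only version. Align the two with MUMmer and review their differences using both read sets, particularly in repeats and homopolymers.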